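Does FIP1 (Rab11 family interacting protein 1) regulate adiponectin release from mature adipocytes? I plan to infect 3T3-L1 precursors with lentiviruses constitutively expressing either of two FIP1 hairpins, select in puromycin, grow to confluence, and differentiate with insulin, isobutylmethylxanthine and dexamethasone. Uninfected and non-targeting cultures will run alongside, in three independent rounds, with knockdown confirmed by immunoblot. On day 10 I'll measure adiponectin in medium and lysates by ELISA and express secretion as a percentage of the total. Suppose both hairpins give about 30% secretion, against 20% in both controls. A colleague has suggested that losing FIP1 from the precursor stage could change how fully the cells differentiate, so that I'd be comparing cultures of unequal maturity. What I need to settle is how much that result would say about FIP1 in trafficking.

Adiponectin is made almost entirely by cells that have become adipocytes, and dividing the amount in the medium by the total gives the share of their output that they release. Cells that remain precursors add essentially nothing to either number.

That removes most of my colleague's concern. If only half as many cells differentiated, medium and lysate adiponectin would fall together, leaving secretion at 20%. To reach 30%, a maturity difference would have to make the producing cells release half as much again of their supply. That would probably take a substantial developmental shift, which should be evident in the total adiponectin I am already measuring and in lipid droplets at day 10.

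The result would therefore be good evidence that FIP1 normally restrains adiponectin release. Agreement between two hairpins argues against off-target effects, and the matching controls argue against an effect of infection or selection. I would report a 1.5-fold rise in fractional secretion, with totals alongside, as support for a trafficking role whose exact step remains to be identified.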